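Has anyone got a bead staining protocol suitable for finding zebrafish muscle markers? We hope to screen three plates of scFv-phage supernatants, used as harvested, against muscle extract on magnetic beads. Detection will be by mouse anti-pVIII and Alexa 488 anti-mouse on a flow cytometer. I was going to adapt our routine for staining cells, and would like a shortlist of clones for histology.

Change one habit from cell staining: don't pellet or wash between the phage and the anti-pVIII. Your cultures will yield different amounts of phage. With beads carrying atherosclerotic rabbit aorta extract, an early spin gives higher, noisier background above about 10^9 pfu/mL, even without an scFv, so productive clones can resemble hits. Adding the antibody first gives a quiet baseline from 10^8 through 10^10 pfu/mL.

Fish extract may behave differently, so begin with this and let the controls confirm it:

1. Mix 40 µL of beads with 100 µL of supernatant overnight at 4°C.
2. Add anti-pVIII straight in, to 1 µg/mL, for an hour at room temperature.
3. Centrifuge for ten minutes at 8,000 × g and wash once with PBS.
4. Stain with secondary at 3.75 µg/mL and collect 10,000 events.

Run scFv-free phage at 10^8, 10^9 and 10^10 pfu/mL before committing all three plates. Once those read low and alike, screen the lot and send clones with twice the averaged control signal to histology.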